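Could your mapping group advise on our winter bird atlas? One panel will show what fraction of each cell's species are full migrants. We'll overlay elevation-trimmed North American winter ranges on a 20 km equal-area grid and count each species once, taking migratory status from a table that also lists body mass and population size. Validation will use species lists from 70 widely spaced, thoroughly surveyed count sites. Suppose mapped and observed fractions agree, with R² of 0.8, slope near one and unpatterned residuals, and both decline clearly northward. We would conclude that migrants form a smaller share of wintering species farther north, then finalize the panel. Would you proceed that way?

Range overlays tend to list species in cells where they don't actually occur, and at 20 km that can be substantial even after trimming by elevation. For a fraction, the danger is that the overcounting differs between migrants and other birds, particularly if that difference changes with latitude. Generously drawn northern limits for migrants, for instance, would distort your gradient.

That is just what the count sites test, though. They measure the same quantity as the map, and a distortion large enough to matter should show up as a slope away from one or as geographic structure in the residuals. You are supposing neither appears. More directly, the observed fractions decline northward by themselves, so the trend can't be merely a product of how the ranges were drawn. Thorough surveys make missed species an unlikely explanation, and wide spacing across 70 sites keeps one well-sampled region from carrying the result.

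The body mass and population columns might tempt you to adjust or weight the map. Weighting would tell you about the share of individuals or biomass, which a few abundant species could dominate. Your statement concerns the share of species, for which counting each once is right. Likewise, body size might help explain why the pattern exists, but it wouldn't make the description false.

Both fractions draw migratory status from the same table, so their agreement doesn't independently verify those labels. Still, full migrant is a category you are defining through that table, and a few borderline assignments are unlikely to create a clear continental decline. An R² of 0.8 also leaves some error in individual cells, which is ordinary for an atlas and doesn't threaten a conclusion at this scale.

Given the results you describe, I would conclude that full migrants form a smaller share of wintering species farther north and finalize the panel without further analysis.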